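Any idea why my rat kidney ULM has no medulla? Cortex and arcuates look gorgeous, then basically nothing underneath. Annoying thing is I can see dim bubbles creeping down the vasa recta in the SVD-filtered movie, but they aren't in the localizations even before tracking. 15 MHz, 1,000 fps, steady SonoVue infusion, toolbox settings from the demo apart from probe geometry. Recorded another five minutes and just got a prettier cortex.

My bet is that the detection step is discarding them. Demo settings often keep only the brightest N candidates per frame, or threshold against the frame maximum, so bright cortical bubbles win every time. Even a cap above your expected bubble count can erase a faint layer, probably because clutter and noise peaks take up places too. Recording longer won't change that competition.

Take a few hundred frames with visible medullary bubbles, overlay the detections and plot the count per frame. A count pinned near one value suggests a cap (numberOfParticles if you're using PALA). Then rerun without the cap, changing nothing else. If coherent vasa recta emerge above the background in an avascular region, such as the gel, the cap was hiding them. If they don't, mask out the cortex before detection and lower any fixed intensity threshold too.

Uncapping also admits false localizations, so for measurements, suppress clutter and noise before localizing and avoid any cap that frames routinely reach. I'd normalize by the noise at each depth and start the threshold around three to four standard deviations above background. The gel and any precontrast frames should come out nearly empty.

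Next most likely is that candidates are found but rejected during localization. Deeper bubbles have wider spots, and neighbors in vasa recta bundles overlap, so they can fail the demo's width, fit quality or local maxima tests. Count the survivors after each test, and set the expected width and fitting window from isolated medullary bubbles. If the spots really overlap, try halving the infusion rate.

The clutter filter could also be dimming them, since slow bubbles share components with tissue. It ranks third because you can still see them, but try removing fewer singular components, and check for an extra temporal high-pass between that movie and detection. At 15 MHz, 1 mm/s of axial flow gives only about 20 Hz, which a demo filter could easily remove. If they remain too faint, move the elevation focus nearer the medulla by adjusting your standoff, or try amplitude modulation.

Once they're detected, check that tracking keeps them. At 1 mm/s they move just 1 µm per frame, so remove any minimum displacement rule, shorten the linking distance and allow gaps of two or three frames. Your existing recordings probably contain the medulla, so reprocess before using another rat.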